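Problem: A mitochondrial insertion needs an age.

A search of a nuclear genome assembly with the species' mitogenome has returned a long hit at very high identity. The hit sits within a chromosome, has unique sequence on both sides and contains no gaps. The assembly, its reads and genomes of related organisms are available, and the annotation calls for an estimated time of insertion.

The usual response is to convert identity into time, which assumes that the assembled bases belong to the insertion. Unique flanks establish only its location. Abundant mitochondrial reads can apparently overwrite the interior, and a shift from 90% to 98% cuts the apparent age about fivefold. This explanation is unproven and most loci are unaffected, so test yours.

1. Retrieve the locus by its flanks from independent assemblies of the species and its relatives.
2. Align all copies to the same doubled mitogenome and compare their identities. Finding the insertion present is insufficient. Distrust any copy several points above the others.
3. If values conflict or no comparison exists, rebuild the locus from flank-anchored long reads or amplicons. Failing that, label the identity unverified and the age possibly much greater than it implies.
4. Date only corroborated sequence, using alignments over 150 bp outside the control region.
5. Give a range and check it against the distribution. Sharing places the insertion before a species split, whereas flanks joined without it suggest a later arrival.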